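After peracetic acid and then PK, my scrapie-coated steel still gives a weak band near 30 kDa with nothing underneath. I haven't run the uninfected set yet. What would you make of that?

It could be surviving prion protein or proteinase K itself, so don't score it until you have the uninfected set.

PrP dried onto steel and digested there can survive as a weaker band at its undigested position, roughly 25 to 35 kDa, so having nothing underneath doesn't mean the digest failed. PK runs at about 29 kDa and can pick up antibody nonspecifically, giving a single, fairly sharp band. It could also be a trace of ordinary trimmed PrPres, whose diglycosylated form can appear alone near the detection limit, usually as a broader band.

The quickest check is a lane of PK alone at your usual amount. Run it alongside uninfected and untreated scrapie steel, each with and without PK, since the shift may vary with strain and surface. Add a dilution series of digested scrapie homogenate, which will show whether a faint true positive loses its lower bands. Probe a duplicate with secondary antibody only.

If PK alone gives the band, use less enzyme, rinse the steel before eluting, or change the offending antibody. If PK clears a good PrP signal from uninfected steel and only infected steel keeps the band, count it as residual contamination, shifted or not. To confirm, load more and try PNGase F, which should collapse trimmed PrPres to about 19 to 21 kDa and full-length PrP to about 25 to 27. If it persists on uninfected steel but not with PK alone, suspect incomplete digestion. Neutralise and rinse off the peracetic acid thoroughly first, then titrate PK until that steel clears.

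Should it stay ambiguous, try RT-QuIC on the steel, since even a clean blot doesn't rule out infectivity.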